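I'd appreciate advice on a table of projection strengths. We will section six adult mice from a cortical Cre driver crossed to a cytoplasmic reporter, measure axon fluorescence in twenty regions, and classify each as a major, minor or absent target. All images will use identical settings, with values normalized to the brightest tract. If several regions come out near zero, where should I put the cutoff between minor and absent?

A reporter can label one projection intensely while showing nothing of another that appears with viral tracing. Normalizing to the brightest tract therefore cannot tell you what a zero means, wherever you put the cutoff. This hasn't been established for every driver, so find out for yours before using either category.

1. Deliver 200 nL of Cre-dependent GFP virus slowly into one hemisphere of mice from your cross, pausing five minutes before withdrawal. Do the same in a Cre-negative littermate.
2. Use several source areas, with some large, bright injections, and document how far each extends.
3. Perfuse after three to four weeks and collect serial images. Inspect each low-scoring region itself as well as the tract supplying it, because arbors may show without a traceable approach.
4. Require reporter signal in the GFP cell bodies and an empty control brain. Otherwise, redo the injections with less virus.

Give reporter and virus separate columns. List regions with specific viral axons as targets, and mark those empty by both methods "not detected," stating the source areas and injection sizes.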